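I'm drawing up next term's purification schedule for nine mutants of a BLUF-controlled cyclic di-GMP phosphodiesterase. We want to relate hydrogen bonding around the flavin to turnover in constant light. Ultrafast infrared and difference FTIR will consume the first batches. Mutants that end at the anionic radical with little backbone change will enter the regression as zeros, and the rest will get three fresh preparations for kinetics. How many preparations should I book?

The count hinges on those zeros, which would be inferred values sitting among measured ones. They would come from a one-shot efficiency and a contrast with the resting state. Neither fixes a steady operating level, since infrequent activation mounts up when deactivation is slow, and contrast fades when the resting state is already partly active.

Altering hydrogen bonds might produce either condition in your enzyme. The affected mutants would be entered too low and never assayed, so your regression could show a sharp structural requirement that the schedule itself had created.

For a phosphodiesterase this is a suspicion. It arises because a BLUF cyclase with the same pair of spectral features can retain near-normal catalytic efficiency under sustained light, perhaps through those two effects. How often that happens is unknown, but agreement between the two infrared methods cannot justify a zero.

Book three kinetic preparations for each of the nine mutants and for wild type, making thirty beyond the spectroscopy batches. For each, allow time for a substrate series under constant light and for absolute dark rates. Analyse kcat and KM as well as their ratio, because similar efficiency can mask slower turnover. Reserve an aliquot for dark and illuminated visible spectra, too. If time is tight, put stalled-looking mutants with a small red shift early in the queue, and treat any that remain unassayed as missing data.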